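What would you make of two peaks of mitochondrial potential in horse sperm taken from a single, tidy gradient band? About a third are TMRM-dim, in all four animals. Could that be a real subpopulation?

It could be, but my first bet is dead or dying sperm, since a tidy band can hold any cells that stop at the same interface. I'd check in this order:

- Add a far-red viability dye and gate on single, DNA-positive sperm. If the dim peak disappears, it was damaged cells or debris.
- Load 20 to 50 nM TMRM for 30 and 45 minutes at 37°C, reading without washing. Peaks that merge suggest incomplete loading.
- Add about 5 µM FCCP. Dim cells that shift lower still had some potential.
- Compare samples before the gradient, immediately afterwards and an hour later. A growing dim fraction suggests handling damage or ageing.

If your band sat on 40% iodixanol, dead sperm float there too, but they tend to sink through 30%. Try loading the semen in 30% between 40% and 20% layers, then retest the 20%/30% interface.

A stable, viable dim fraction is credible as a subpopulation. Agreement across four horses alone doesn't establish that, because they shared the same preparation.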